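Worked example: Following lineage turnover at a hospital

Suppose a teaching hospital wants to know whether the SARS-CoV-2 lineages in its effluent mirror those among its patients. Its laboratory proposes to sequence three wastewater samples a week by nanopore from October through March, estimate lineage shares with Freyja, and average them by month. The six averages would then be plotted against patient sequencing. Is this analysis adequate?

Representing each lineage by one barcode, as Freyja does, can credit abundance to a close relative. Fitting individual genomes with WEPP is therefore preferable for short-read wastewater, and it is also more accurate on nanopore laboratory mixtures. Here, however, the quantity sought is a monthly average from hospital effluent sequenced by nanopore. Such averages resemble clinical proportions about equally well under either tool. The laboratory should make sure its barcodes cover the lineages circulating through March, and proceed with Freyja as proposed.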